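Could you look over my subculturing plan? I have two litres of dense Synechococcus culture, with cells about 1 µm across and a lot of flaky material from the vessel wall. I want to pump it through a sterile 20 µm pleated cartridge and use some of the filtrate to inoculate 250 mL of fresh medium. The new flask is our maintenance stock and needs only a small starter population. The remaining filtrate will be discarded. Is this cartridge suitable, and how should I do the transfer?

Your cartridge is suitable. Cartridges rated at 20 µm, pleated or spun-bonded, do cost about a third to a half of the cells in a Synechococcus culture, despite the generous rating. That matters when someone is harvesting the cells or counting them downstream. For such work I would start with 35 µm pleated polypropylene and check its recovery against a 5 µm track-etched membrane.

You, however, need only a small starter and will throw the rest away. Even with half the cells gone, a few millilitres of filtrate from a dense culture will be plenty. Halving an inoculum costs about one extra doubling time, and you can make that up by transferring a little more.

Here is how I would proceed.

1. Prepare 250 mL of your usual sterile medium and bring it to growth temperature. Label the flask with the strain and date.

2. Connect the cartridge to sterile tubing and a sterile receiving bottle, using aseptic technique. Flush it with sterile medium and discard the rinse.

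3. Let the largest flakes settle for a few minutes, then pump gently from above the sediment so that the cartridge does not clog early.

4. Send the first portion to waste, since it is diluted by the rinse. Collect about 50 mL once the outflow is evenly coloured, and check by eye that the flakes are gone.

5. Swirl the filtrate and transfer your normal inoculum volume, or up to twice that if you want to keep your usual schedule.

6. Incubate under your standard light and temperature. Keep a little of the parent culture until the new flask is visibly growing, as you would for any transfer.

A coarser cartridge or a set of flow cytometry counts would only help you save cells that you intend to discard. Use the 20 µm cartridge you have and inoculate the flask.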